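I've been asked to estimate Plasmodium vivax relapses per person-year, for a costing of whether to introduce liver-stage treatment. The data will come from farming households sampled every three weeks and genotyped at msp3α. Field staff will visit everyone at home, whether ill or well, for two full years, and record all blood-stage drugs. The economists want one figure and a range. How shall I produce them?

The familiar objection is that clinic records miss symptomless relapses, but we will be sampling people regardless of illness.

What gives me pause is having to count events when a new one can look exactly like the old one carrying on. Count and length then trade against each other: many short events explain the record about as well as a few long ones. Whichever account the model favours, an error in length brings an opposite error in number.

For us, repeated detections of one msp3α allele could be persistence or relapse. I'd be tempted to put a symmetrical allowance around the fit, but single-locus models with constant relapse and detection rates have a known tilt towards short infections strung together by relapses. They underestimate blood-stage duration and time to relapse. My count would probably be inflated, and the economists would be pricing the prevention of some relapses that never occur.

I'll estimate duration and relapse rate jointly, with acquisition, liver clearance, imperfect detection and drug prophylaxis in the model. Before handing anything over, I'll generate artificial cohorts on our schedule, including ones with much rarer relapses and infections several times longer, at various shapes and detectabilities. I'll refit them with the same priors, and build the range from all the settings that mimic our result. Individual recurrences will get only a probability of being relapses. Unless long durations prove recoverable, my covering note will say that fitted duration is a probable lower bound, that the true mean may be much longer, and that the headline relapse figure is probably too high.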